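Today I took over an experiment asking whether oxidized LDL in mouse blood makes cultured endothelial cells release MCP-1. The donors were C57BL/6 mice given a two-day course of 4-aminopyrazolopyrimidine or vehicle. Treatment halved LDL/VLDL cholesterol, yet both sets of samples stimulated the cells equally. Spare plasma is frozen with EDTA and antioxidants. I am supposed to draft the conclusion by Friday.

I cannot dismiss oxidized LDL until I know it fell. Its total is roughly LDL concentration times oxidation per unit, and these mice keep oxidizing what remains. Half the LDL, oxidized twice as heavily, would give my cells an unchanged dose.

That offset is not widely tested, so I will assay the spare plasma with the oxidized-phospholipid antibody E06, loading equal volumes. I need a decrease per mL beyond assay and vehicle scatter. Otherwise, I will call the experiment inconclusive and reduce oxidation too, comparing drug with vehicle in Nox2-deficient donors.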